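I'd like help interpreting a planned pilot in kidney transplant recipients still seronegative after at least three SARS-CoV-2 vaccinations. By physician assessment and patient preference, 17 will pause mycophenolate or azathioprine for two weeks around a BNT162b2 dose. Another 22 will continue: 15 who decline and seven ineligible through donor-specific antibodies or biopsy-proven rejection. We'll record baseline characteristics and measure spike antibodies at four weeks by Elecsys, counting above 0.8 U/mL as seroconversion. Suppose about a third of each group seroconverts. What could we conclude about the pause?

My first question is what separates these groups besides the pause. The seven patients with donor-specific antibodies or rejection are all controls, and they may be more heavily immunosuppressed. That would lower the control rate and flatter the pause, so it wouldn't explain a missing benefit. Could they instead be better antibody producers? With about seven control responders overall, five would have to come from those seven patients to push the decliners down to 2 of 15. That seems unlikely, and I can check it by comparing the pausers with the decliners alone.

Physician and patient choice could also matter if those who pause are the least likely to respond. But everyone has already failed at least three doses, which narrows the differences, and concealing a large benefit would take a marked imbalance in things like age, belatacept use or time since transplantation. The baseline records should show that.

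What limits me more is precision. Taking 6 of 17 against 7 of 22, I get a difference of about three percentage points, with a rough 95% interval of 30 points either way. That argues against something dramatic, such as a rise to three quarters, but leaves room for a worthwhile gain of 15 or 20 points.

I would conclude that this two-week pause showed no sign of improving four-week seroconversion, and that about a third of previous non-responders seroconvert after another dose either way. The pilot would give no support for pausing routinely, while leaving a moderate benefit, or a benefit from a longer pause, unresolved.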